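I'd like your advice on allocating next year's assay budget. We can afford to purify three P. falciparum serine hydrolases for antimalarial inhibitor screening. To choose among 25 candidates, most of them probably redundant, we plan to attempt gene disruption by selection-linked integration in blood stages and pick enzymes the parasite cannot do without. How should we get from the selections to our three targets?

Put a conditional knockout step before any protein production. Dispensable genes can repeatedly yield no integrants, and in a largely redundant set they may outnumber the essential ones among your failures. You could spend the whole budget on unnecessary enzymes.

Treat those failures as an undetermined shortlist. Drop any with a verified, viable knockout elsewhere. For the rest, delete the catalytic region using DiCre, confirm the deletion and any detectable protein's disappearance, and compare four cycles of growth with uninduced parasites. Fund screens only for enzymes whose loss stops proliferation, even if fewer than three qualify.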